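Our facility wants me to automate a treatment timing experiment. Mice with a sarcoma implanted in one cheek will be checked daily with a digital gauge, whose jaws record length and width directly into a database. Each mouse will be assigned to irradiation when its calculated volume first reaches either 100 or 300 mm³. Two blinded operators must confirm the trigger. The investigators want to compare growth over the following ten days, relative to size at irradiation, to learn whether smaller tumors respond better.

The gauge closes around the cheek just as calipers do, so it includes the muscle surrounding a small tumor. The lower trigger could fire with almost no tumor present, and both operators could honestly confirm it. Worse, the inflation differs between arms. External readings tend to run high below roughly 200 mm³ and low above it, so the early arm gets an inflated denominator and could appear better controlled for that reason alone.

I need to drive the triggers from images.

1. I will arrange cone-beam CT before allocation and at regular visits. Scanning five mice together at 0.2 mm voxels, with no contrast, should take about as long as measuring by hand.
2. I will have the program locate teeth and bone by thresholding, align the head, and warp it onto its reflection. It will subtract healthy-side tissue, filter the map of excess thickness, and add up the volume with a correction for warped voxel size. This avoids hand-drawing borders that CT barely shows, but requires an unaffected opposite cheek.
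3. I will look through the overlays, repeat scans after repositioning, and put coded tumor-free mice through both instruments to find their floors.
4. We will choose both triggers anew, placing the lower one clear of the imaging floor and rescan error. Eligible mice will be randomized within blocks of scanned volume. The early arm may start later than the investigators expect.
5. The database will accept a growth ratio only when both volumes come from CT.

Evidence for the size of this bias is sparse and may not carry over exactly to our sarcoma or gauge. I will keep both measurements and plot their difference against size across the whole experiment.

Without a scanner, I would randomize on a set day, irradiate on preset early and late dates, and compare absolute volumes on a common later date. That would test timing without relying on small readings or fold-change.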